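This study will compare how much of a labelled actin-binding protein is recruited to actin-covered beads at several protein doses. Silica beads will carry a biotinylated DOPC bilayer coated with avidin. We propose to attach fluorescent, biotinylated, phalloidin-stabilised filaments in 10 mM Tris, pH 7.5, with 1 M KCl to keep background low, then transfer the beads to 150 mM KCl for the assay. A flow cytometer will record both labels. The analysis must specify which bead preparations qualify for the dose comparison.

Each cytometer event reports the fluorescence carried by a bead, so the recruitment signal depends first on how much actin was captured and retained. A bead with little actin could be misread as evidence of weak protein binding.

On flat, avidin-coated supported bilayers at pH 7.5, biotinylated actin gives dense coverage within minutes at 50 mM KCl and almost none after ten minutes at 1 M. Whether beads follow suit is unsettled, but if they do, the proposed loading would leave little actin to recruit anything. We will therefore choose the loading conditions before collecting dose data.

1. Coat one batch of beads with avidin, wash it and divide it into four equal portions. Keep some additional beads without actin to measure background.
2. Block two portions with free biotin. These will reveal attachment that does not need avidin's biotin pockets.
3. Incubate one blocked and one unblocked portion with filaments for ten minutes at 50 mM KCl. Treat the other pair identically at 1 M.
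4. Wash each portion in its own loading buffer, so that capture is assessed before any salt change.
5. Gate on single beads and subtract the median actin-channel signal of actin-free beads from each portion's median. Inspect samples by microscopy to distinguish filament coats from tangles.
6. Accept a condition only if unblocked beads are well covered and blocked beads are nearly bare. Where blocked beads are also covered, classify binding as nonspecific and try neutravidin first. If all four portions are dim, check the reagents and then try neutravidin.
7. Keep 1 M if it passes. If only 50 mM passes, load at 50 mM.
8. Transfer the accepted beads to 150 mM KCl and measure their actin again, because attachment to avidin on flat bilayers stays sensitive to salt after loading.

If the transfer strips the actin, we will repeat these steps with neutravidin. Preparations that pass and keep their actin will enter the dose comparison.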